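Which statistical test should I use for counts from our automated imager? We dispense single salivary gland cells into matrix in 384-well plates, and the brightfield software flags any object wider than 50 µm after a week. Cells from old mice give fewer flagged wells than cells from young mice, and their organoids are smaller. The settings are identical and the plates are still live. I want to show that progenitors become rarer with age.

No test on those counts can show that. A shared size threshold misses more clones in the group that grows smaller ones, so reduced growth can pass for progenitor loss.

Dissociate every well, flagged or not, and replate each separately in a colony assay, using the entire harvest from small or unseen clones. Compare the proportion of wells yielding epithelial colonies between ages. Separately, compare output per positive clone, calculated as colonies divided by fraction plated. The unflagged wells will reveal how much your imager misses. Until then, label your result "visible organoid formation".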